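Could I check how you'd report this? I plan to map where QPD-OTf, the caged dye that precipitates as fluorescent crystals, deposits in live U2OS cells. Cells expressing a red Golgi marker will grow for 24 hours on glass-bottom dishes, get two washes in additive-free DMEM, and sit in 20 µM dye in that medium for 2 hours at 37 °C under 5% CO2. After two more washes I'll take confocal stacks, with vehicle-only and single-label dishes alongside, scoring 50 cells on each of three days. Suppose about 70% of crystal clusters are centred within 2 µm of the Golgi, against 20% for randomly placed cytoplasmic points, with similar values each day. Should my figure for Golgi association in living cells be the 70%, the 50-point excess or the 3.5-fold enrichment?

The three figures describe the same result, so what matters first is whether anything undermines the comparison behind them.

One concern is that the dye or its rigid crystals could kill cells during labelling. Growing crystals can distort membranes, and the medium lacks serum. To explain your result, though, injury would have to affect many of the scored cells and draw crystals and Golgi together, for instance through rounding. Two hours without serum is mild for U2OS, detached cells will mostly wash away, and rounding or Golgi fragmentation should be obvious beside the vehicle dishes. Insoluble crystals also tend to stay near where they formed, so late injury is unlikely to create a 50-point excess. A far-red membrane-impermeant stain at imaging would cheaply support the word "living".

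The baseline deserves more attention. The Golgi lies in the thick cytoplasm beside the nucleus, so points scattered over a flat outline would understate chance proximity. Draw them from each cell's three-dimensional cytoplasmic volume, excluding the nucleus, and apply the same distance rule. Even doubling the baseline to 40% would leave a clear association, although it would halve the fold enrichment. That sensitivity makes the ratio a poor figure to quote alone.

I would lead with the 70% and always put its baseline beside it: "About 70% of crystal clusters were centred within 2 µm of the Golgi, compared with 20% of random cytoplasmic points, an excess of 50 percentage points." If you need a single effect size, use that excess, calculated against each cell's own baseline and shown for each day. The 3.5-fold value is a fair secondary description. State the 20 µM, two-hour exposure, and describe the result as preferential deposition near the Golgi, since a 2 µm criterion cannot place crystals inside it.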